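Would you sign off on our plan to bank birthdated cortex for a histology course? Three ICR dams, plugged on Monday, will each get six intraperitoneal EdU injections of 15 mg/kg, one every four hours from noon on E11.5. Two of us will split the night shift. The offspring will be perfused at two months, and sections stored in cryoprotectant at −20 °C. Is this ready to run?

I'd pause over the combination of round-the-clock treatment and a distant harvest. A schedule drawn up from the timing of cells says nothing about whether the whole organism can bear it. If it can't, thorough labeling simply goes into specimens that never become available.

Your specimens have to be born and nursed first, and with six injections across E11.5–E12.5, almost all will be stillborn or abandoned. You would spend three litters and have little or nothing to bank. The cause hasn't been identified, but timing appears to matter, as a little over half the pups survive the identical regimen at E10.5–E11.5.

The plan needs one change, because rearing the pups limits injection frequency before complete S-phase coverage can. Keep 15 mg/kg per injection, but give only four, at 12:00, 18:00, 00:00 and 06:00. That reduces the total from 90 to 60 mg/kg, allows live offspring, and still labels about five times as many subplate neurons per area as one injection. Take a pilot litter through nursing before committing the rest, and if losses are heavy, use fewer injections spaced further apart.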